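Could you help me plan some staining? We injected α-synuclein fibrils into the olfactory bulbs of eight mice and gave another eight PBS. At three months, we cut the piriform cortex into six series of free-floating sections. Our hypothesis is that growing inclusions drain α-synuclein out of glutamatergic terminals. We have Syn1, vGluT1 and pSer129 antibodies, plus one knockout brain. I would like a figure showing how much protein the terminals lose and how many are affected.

The standard approach is to count Syn1-positive terminals, but it may exaggerate depletion because aggregation can obscure residues 91–99, where Syn1 binds. Your most useful purchase is therefore an antibody to the far C-terminus, such as Syn9027.

1. Test both antibodies on your knockout, and derive a separate, fixed threshold for each.
2. From every mouse, stain one series for vGluT1 and Syn1, and its neighbor for vGluT1 and Syn9027. Confirm pSer129 pathology on a third.
3. Define terminals solely by vGluT1, recording their density and background-corrected synuclein signal.
4. Using per-mouse averages, obtain each antibody's positive fraction and its percent loss, 100 × (1 − fibril mean / PBS mean).
5. Verify that the PBS positive fractions are similar, since a mismatch suggests unequal sensitivity. See whether shifting the thresholds changes your conclusion.

Build the figure around both intensity estimates, which are likely to agree better than the counts. If both fall, you have support for depletion. Any excess with Syn1 could be masking, although that remains unproven and affinity could contribute.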